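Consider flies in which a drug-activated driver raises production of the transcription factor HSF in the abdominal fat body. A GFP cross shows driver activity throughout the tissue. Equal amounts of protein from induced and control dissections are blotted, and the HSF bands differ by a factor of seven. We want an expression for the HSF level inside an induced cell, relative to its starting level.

Lysis pools cells. Given similar sizes and baselines, let a fraction f reach R times baseline while the remainder stay unchanged. The blot then reads B = fR + (1 − f), so R = 1 + (B − 1)/f.

Thus B = 7 fits both sevenfold everywhere and 25-fold in a quarter of cells. Further blots cannot distinguish these, nor can GFP, whose synthesis and turnover may differ from HSF's.

Since f cannot be assumed, immunostain HSF under the blot's conditions. Divide the number of cells above an uninduced-control threshold by all counterstained nuclei. R approaches B only as f approaches one.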